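A malaria researcher would naturally assume that a mosquito with parasite cysts in its gut will become infectious. But the parasites must still reach the salivary glands, and at high temperatures many infections never do. Gut counts then greatly exaggerate infectiousness.

An immunologist can similarly overrate a donor's B cells from their first chemical response to the messenger IL-13. A shortened receptor fires that signal while suppressing later responses. Both measurements are taken before a step that can fail.

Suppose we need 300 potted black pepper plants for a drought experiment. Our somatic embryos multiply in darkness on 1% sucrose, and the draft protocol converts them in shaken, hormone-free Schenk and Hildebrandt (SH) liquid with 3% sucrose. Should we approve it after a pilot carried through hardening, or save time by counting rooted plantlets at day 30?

The count also precedes the hardest step, so it credits individuals that will fail later. A visible root corresponds to the gut cyst, and life in soil to reaching the glands. Counting would leave the drought experiment short of plants.

Take the longer pilot, and include glucose. In pepper, for reasons still unproven, the conversion sugar largely determines root quality. Sucrose gives weak taproots, and about half the plantlets die even after a charcoal rooting passage. Glucose gives thick taproots, and nearly all survive direct potting in a controlled room.

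1. Keep 1% sucrose for multiplication.
2. Convert in hormone-free liquid SH, pH 5.8, with 30 g/L glucose replacing sucrose. Run sucrose alongside, with at least three flasks each.
3. Renew the medium at day 15, and pot at about day 30.
4. Harden under moistened clear bags for 15 days.
5. Size the batch from conversion multiplied by survival.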